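A leaf injected with a wall-digesting enzyme can soften in one buffer, yet barely change when the same enzyme arrives in a buffer of different pH. These enzymes, pectate lyases, differ widely in preferred acidity. Line them up in one buffer and you partly measure how well that buffer happens to suit each.

Now take that thought to a fish room.

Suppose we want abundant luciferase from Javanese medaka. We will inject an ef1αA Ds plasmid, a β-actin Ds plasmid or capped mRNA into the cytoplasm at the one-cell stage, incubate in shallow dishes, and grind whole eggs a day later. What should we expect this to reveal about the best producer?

Our three constructs stand where the enzymes stood, and the cytoplasm is their common buffer. Whichever works best somewhere else will be undersold. I would expect something near a tie, and I would distrust it.

The leaves cannot tell us which construct or which place. That knowledge comes from Japanese medaka, where all three perform similarly in cytoplasm, but ef1αA alone rises about 3.5-fold in yolk. A whole-egg lysate collects that protein too.

Our species may differ, so try all three at both sites. Use plasmids at 10 ng/µL with 100 ng/µL Ac transposase mRNA, deliver 2–4 nL, and compare one-day activity after allowing for deaths. If the pattern holds, ef1αA in yolk should lead clearly, and that is the combination to use.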